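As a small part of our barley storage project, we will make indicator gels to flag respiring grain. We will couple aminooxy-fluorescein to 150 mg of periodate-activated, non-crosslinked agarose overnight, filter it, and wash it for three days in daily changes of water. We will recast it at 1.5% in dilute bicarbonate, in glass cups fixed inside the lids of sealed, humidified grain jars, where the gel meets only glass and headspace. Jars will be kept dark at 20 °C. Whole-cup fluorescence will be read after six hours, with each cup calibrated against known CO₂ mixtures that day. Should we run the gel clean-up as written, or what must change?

The weakness one would suspect in this clean-up is residual free dye. Three changes of water may leave some unreacted aminooxy-fluorescein, and its fluorescence would be indistinguishable from that of the conjugate. Agarose also offers periodate few vicinal diols, so a bright gel would not prove efficient coupling. That would matter if the claim concerned covalent loading, or if the gel sat in liquid that could carry dye away.

Here it touches only glass and headspace. Fluorescein is not volatile, so free dye stays in the cup, where it responds to the same bicarbonate pH shift as bound dye. Reading the whole cup makes redistribution largely irrelevant, and individual calibration on the day absorbs differences in loading or acid dissociation constant. More exhaustive washing would therefore buy no better measurement. The lack of crosslinking is useful, since it allows the material to be melted and recast.

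Could anything else dim the gel and imitate respiration? Bleaching is minimal in dark jars, humidification limits drying and the resulting change in bicarbonate concentration, and a constant 20 °C steadies both CO₂ solubility and fluorescence. Residual coupling buffer or periodate could affect the response, but these small, soluble species wash readily out of 150 mg of agarose over three days, and any remaining buffering is included in the calibration. Oxime hydrolysis over six hours is negligible under these mild conditions and would leave the dye in place anyway. Acidic volatiles from ordinary stored barley should be minor beside respiratory CO₂ over that period.

Run the clean-up as written. I am confident that filtration and three days of daily water changes are sufficient for these sealed, individually calibrated cups.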